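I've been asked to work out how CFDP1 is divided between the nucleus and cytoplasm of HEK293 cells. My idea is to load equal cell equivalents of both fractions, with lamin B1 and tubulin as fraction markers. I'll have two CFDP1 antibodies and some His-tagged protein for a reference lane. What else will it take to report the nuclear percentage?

Bands form wherever an antibody finds something to bind, so I could end up localizing the wrong protein. Two antibodies can both give a 50 kDa signal near the standard that probably isn't CFDP1. The real band seems to lie around 45 kDa, but unquantified blots from a lone mouse knockdown line aren't enough for me to skip checking.

I'll deplete CFDP1 with siRNA, confirm by RT-qPCR, and compare equally loaded, evenly stained control and depleted lysates using antibodies against opposite ends. Only the band that fades with both will enter my nuclear percentage.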